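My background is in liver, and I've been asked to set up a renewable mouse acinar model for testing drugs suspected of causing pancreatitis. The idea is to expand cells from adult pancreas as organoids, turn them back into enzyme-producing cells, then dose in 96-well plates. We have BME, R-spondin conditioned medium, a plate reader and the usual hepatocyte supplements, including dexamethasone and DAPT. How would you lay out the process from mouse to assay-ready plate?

Expand acinar clusters, then redifferentiate with a short drug pulse. Recovery is partial and fades with passage, so work early and confirm hits in fresh acini.

Digest minced pancreas in purified collagenase, 100 to 200 U/ml, for 20 to 30 minutes at 37°C. Triturate gently with wide-bore tips, filter at 100 to 150 µm, and settle intact clusters through 4% BSA.

Use Advanced DMEM/F12 with B-27, HEPES, GlutaMAX, 1 mM N-acetylcysteine, 4 µM CHIR-99021 and 0.25 µM CP-673451 throughout culture.

1. Expand in BME with 50 ng/ml EGF, 10% R-spondin medium and 0.5 µM A83-01, then split into 96-well plates.
2. Replace those three supplements with 1 mM nicotinamide, 5 µM DAPT and 2 µM each of JNK-IN-8, IDE1, DMH1 and tofacitinib. Feed every two days.
3. Include 10 µM dexamethasone and 0.2 µM picropodophyllin (an IGF1R inhibitor) for days 0 to 4 only. They start redifferentiation but hinder later maturation.
4. On day 8, check amylase, Cpa1 and stimulated secretion. Krt19 and Ki67 can fall without maturation.

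Dose for 1 to 6 hours, reading LDH and amylase release as percentages of total content. Include vehicle, 100 pM cerulein for secretion, and 500 µM taurolithocholic acid sulfate for injury. Test drugs with and without 10 nM cerulein to catch sensitizers.

Validate injury responses against same-day acini, rested for 30 to 60 minutes in HEPES-buffered DMEM with 0.1% BSA and 0.1 mg/ml soybean trypsin inhibitor (washed out before trypsin assays). One mouse should fill a plate, but mix often while dispensing.

Tumor-line fallbacks are mouse 266-6, or rat AR42J given 100 nM dexamethasone for 48 to 72 hours.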